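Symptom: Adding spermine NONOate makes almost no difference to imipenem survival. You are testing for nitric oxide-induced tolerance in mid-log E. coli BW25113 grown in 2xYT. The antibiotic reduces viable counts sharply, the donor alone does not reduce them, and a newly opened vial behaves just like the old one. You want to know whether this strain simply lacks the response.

Likely cause: In 2xYT, cells may preserve enough proton motive force under NO for imipenem to keep working.

Remedy: Leave the doses unchanged, and grow and treat a parallel culture in M9 with 0.4% glucose. In both media, test sublethal CCCP (around 50 µM), alone and with imipenem, to verify that uncoupling protects. After 15 minutes of NO, compare 1 µM DiSC3(5) fluorescence with untreated and depolarized controls. A larger rise and better survival in M9 indicate medium-dependent tolerance. If only CCCP rescues cells, investigate NO dose, decay and detoxification.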